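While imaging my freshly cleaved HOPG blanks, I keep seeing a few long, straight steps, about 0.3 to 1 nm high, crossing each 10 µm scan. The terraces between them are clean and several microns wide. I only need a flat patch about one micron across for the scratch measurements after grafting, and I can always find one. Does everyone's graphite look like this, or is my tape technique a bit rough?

Yes, that's what good HOPG looks like, and your tape technique sounds fine. Graphite layers are 0.335 nm apart, so your steps are just one to three layers high, and even the best grades have them. Rough cleaving tends to leave torn flakes, folds and much taller steps, rather than clean terraces several microns wide.

Carry on as you are, cleaving shortly before grafting so the surface has little time to pick up airborne hydrocarbons. Place each scratch in the middle of a terrace, since step edges graft more readily and a hidden step could skew the thickness.

It's also worth trying your scratching force on one of these blanks. If it leaves no trench, you can be more confident that the depth you measure later is all film.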